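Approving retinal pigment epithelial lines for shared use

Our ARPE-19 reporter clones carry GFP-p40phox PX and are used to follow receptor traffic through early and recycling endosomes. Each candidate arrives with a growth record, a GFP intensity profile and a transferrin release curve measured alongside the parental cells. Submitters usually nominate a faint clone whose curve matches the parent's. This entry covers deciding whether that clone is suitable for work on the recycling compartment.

1. Require a Rab11a stain before approval. The reporter occupies PI3P and can erase the pericentriolar compartment just as blocking Vps34 does. A matching curve misses this, because transferrin can leave equally fast without that compartment.
2. Include parental, GFP-only and PX R57Q cells. None carries a PI3P-binding reporter, so all should keep their central cluster.
3. Feed labelled transferrin for 45 minutes, fix, and acquire confocal stacks with γ-tubulin marking the centrosome. A single plane can miss a cluster below the nucleus.
4. Express juxtanuclear, subnuclear and peripheral Rab11a as fractions of the cell total after subtracting background, and measure transferrin's 3D Manders overlap with Rab11a. Peripheral puncta with little overlap indicate a disturbed route.
5. Graph both readouts against GFP intensity, and approve only clones that resemble the controls. Faintness offers no assurance, since lower expression can also prevent central transferrin accumulation.
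6. If none passes, issue parental cells for EEA1 immunostaining, which cannot disturb live traffic.

Judge each clone on its images, because the effect is documented in fibroblasts after about two days of expression and needs testing in stable epithelial lines.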